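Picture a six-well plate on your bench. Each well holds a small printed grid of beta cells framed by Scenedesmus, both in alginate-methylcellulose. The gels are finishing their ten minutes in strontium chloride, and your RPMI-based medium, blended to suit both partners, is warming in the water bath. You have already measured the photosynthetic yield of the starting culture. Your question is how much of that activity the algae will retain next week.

Before you reach for that warm bottle, take off the strontium and immediately submerge the gels in the algae's own TRIS-phosphate medium, the ammonium-free version. Wait five minutes, and then change to your blend. Why bother, when its ingredients suit both partners? Because algae transferred directly can look perfectly well today and be dead in about four days. A quick splash won't do much, so give them the whole five minutes. We don't know the mechanism, and the evidence is limited to one strain, so follow soaked and unsoaked gels yourselves.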